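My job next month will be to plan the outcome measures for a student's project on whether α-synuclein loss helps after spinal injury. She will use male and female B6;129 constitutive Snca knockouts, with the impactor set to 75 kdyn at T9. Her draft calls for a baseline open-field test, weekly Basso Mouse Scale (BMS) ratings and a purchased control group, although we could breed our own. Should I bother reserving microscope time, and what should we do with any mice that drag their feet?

I need the microscope. With this contusion, these knockouts of either sex walk about two BMS points worse than controls while keeping more axons just above the lesion centre. Ratings alone would hide that sparing from me. Their baseline scores and post-injury movement time look ordinary, so I get no warning there.

Purchased controls would leave ancestry as a rival explanation. I will breed wild-type littermates and have both genotypes rated blind, without drugs, on days 7 and 14. If they match, plain BMS will do for behaviour.

If knockouts trail, I want to know whether the foot-draggers can still step. After each rating, both genotypes get 1 mg/kg intraperitoneal SKF-81297, a dopamine D1/D5 agonist, and a second blind rating 15 minutes later. I will log who reaches 4, meaning steps on the soles, and compare movement time on and off drug in case it merely rouses them.

In this line the drug briefly closes the day 7 gap. On day 14 it adds only about a point, enough to start non-steppers stepping. It might help any poor walker, so I cannot blame low dopamine. I will book the microscope and set up heterozygous matings.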